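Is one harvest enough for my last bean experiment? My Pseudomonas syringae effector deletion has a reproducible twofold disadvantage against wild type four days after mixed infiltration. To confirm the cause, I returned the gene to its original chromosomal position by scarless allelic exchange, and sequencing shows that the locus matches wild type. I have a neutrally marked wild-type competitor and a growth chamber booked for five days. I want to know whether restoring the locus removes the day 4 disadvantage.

Go ahead with the day 4 harvest. You already know that the defect is measurable then, and your restored strain should behave like wild type from the outset.

A longer experiment matters when a subtle mutant is complemented from a plasmid. Rescue can then trail the defect and emerge only late in the population plateau, possibly because dosage or expression is altered. Your gene is back in its original position, with its normal copy number and regulatory surroundings. There is no complementing plasmid to give you a reason to wait.

1. Prepare separate 1:1 mixtures of the deletion strain and the restored strain with your marked wild type. Plate both inocula to measure the actual starting ratios.
2. Infiltrate comparable leaves at the dose you used before. Use at least three replicates for each mixture in each of three independent experiments, booking further short chamber slots if needed.
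3. On day 4, homogenize the samples, plate dilutions and count each competitor.
4. Calculate the competitive index as (test/wild type recovered) ÷ (test/wild type inoculated). Do the statistics on its logarithm.
5. Confirm that the deletion is attenuated in these same experiments. Then compare the restored strain's index with both the deletion's and 1, reporting confidence intervals.

An index significantly above the deletion's and close to 1, with an interval narrow enough to exclude a meaningful defect, supports full restoration. An intermediate index indicates partial restoration. If the restored strain remains as impaired as the deletion, take that result seriously and look for a change elsewhere in the genome, for example by sequencing or by making an independent deletion.

When you write it up, remember that repair ties the phenotype to the edited locus. It also reverses any effect of the deletion on neighboring genes, so check their expression if the effector lies in an operon.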